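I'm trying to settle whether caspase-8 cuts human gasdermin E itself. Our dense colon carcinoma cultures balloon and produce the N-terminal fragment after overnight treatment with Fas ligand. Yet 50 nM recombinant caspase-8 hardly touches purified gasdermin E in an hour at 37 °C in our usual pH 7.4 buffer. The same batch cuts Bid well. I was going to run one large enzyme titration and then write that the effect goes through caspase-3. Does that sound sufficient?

Test pH before you titrate. Dense, dying cultures can acidify, and caspase-8 appears to cut gasdermin E markedly better at pH 6.5. A titration at 7.4 could miss that, however well Bid is cut. The evidence is thin and the mechanism unknown, so check it with your own proteins.

1. Make 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT. Set portions to pH 7.4, 7.0 and 6.5 at 37 °C, and confirm that adding the protein stocks leaves these values unchanged.
2. In each, incubate 2 µM gasdermin E with and without 100 nM caspase-8. Sample at 0, 30 and 120 minutes. Cleavage without enzyme points to contamination.
3. Add two reactions at pH 6.5, one with a caspase inhibitor and one using D270A gasdermin E. Neither should yield the fragment.
4. At 7.4 and 6.5, run caspase-8 on Bid and caspase-3 on gasdermin E to see whether any gain is peculiar to your pair. That brings you to twelve reactions.
5. Quantify the cleaved fraction, f, on one gel. With substrate well below Km, kcat/Km is roughly −ln(1 − f)/(E × t), for active enzyme concentration E and time t. If everything stays weak, try more enzyme or dimer-stabilizing salts.
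6. Measure intracellular pH during Fas ligand treatment and match your buffer to it. Knock down each caspase separately, because both cut at Asp270 and give identical fragments. Cleavage that survives caspase-3 depletion but needs caspase-8 would support a bypass.
7. Alongside Fas ligand, oppose acidification with about 5 mM ammonium chloride or impose it with about 20 mM lactic acid. Hydrochloric acid should reproduce the acid effect, while sodium lactate should not. Acid may also boost upstream activation, so only the purified reaction isolates cleavage.

Attach the pH to each claim. If your cells stay neutral, caspase-3 remains the expected route.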